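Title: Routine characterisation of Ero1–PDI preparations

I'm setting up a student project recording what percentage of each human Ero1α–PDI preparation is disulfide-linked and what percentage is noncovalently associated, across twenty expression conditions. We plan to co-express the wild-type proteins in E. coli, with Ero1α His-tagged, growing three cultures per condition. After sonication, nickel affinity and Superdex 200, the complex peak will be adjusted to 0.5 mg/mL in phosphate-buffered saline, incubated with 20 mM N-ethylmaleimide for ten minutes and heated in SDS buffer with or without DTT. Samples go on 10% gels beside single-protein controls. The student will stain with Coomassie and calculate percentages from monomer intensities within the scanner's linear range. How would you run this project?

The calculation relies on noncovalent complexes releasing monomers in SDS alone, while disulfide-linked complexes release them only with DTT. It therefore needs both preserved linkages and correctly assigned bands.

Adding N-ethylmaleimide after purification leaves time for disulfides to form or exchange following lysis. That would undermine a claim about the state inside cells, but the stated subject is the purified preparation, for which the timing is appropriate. But can the reagent reach every thiol able to break the link? PDI bonds to Ero1α through one active-site cysteine, with a resolving cysteine three residues away. If buried, that neighbour escapes blocking, whatever the dose or time. On unfolding, its intramolecular attack could outrun even 20 mM reagent and release both monomers. Linked complex would then be counted, reproducibly, as noncovalent.

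The project should therefore report linkage as a lower bound and leave the remainder unassigned. Before the screen, it should also compare wild-type complex with a resolving-cysteine mutant, PDI C400A, measuring both linkage and the subunit ratio on a reducing gel. If the wild type purifies near 1:1 yet shows far less of the same linked band, bond loss is likely. The mutant may overstate normal linkage, so it cannot supply a correction factor.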